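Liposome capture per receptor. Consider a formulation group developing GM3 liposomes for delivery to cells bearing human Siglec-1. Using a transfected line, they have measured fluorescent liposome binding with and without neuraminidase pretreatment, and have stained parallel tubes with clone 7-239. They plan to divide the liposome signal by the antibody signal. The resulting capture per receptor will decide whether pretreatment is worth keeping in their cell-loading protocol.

The proposed denominator itself responds to neuraminidase. Sialic acids on the cell mask Siglec-1 from both liposomes and 7-239, despite the antibody's nanomolar binding. Desialylation can raise both signals without adding receptor, so their quotient understates the benefit and could lead the group to discard a useful step.

The better denominator is staining with 7D2. Although this clone also blocks ligand binding, masking affects it only slightly. Titrate it on treated and buffer-only cells, keep every probe in its own tube, and verify digestion by reduced MAL-II staining. For each probe, calculate R as the treated median divided by the buffer median, with background subtracted from both. The approximate gain in capture per receptor is R(liposomes) / R(7D2). Confirm that Siglec-1 blockade prevents capture.

If R(7-239) / R(7D2) reproducibly exceeds one while 7D2 stays nearly constant, unmasking is supported. If both antibodies rise substantially, measure abundance by surface biotinylation and immunoblotting before deciding. The clones' behavior is documented in only one engineered line, so these controls also test whether it holds locally.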